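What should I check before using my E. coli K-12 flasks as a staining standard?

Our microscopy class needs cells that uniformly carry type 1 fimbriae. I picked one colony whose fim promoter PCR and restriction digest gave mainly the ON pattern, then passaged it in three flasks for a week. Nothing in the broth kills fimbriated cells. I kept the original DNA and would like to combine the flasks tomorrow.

Most people would pool the flasks, confirm that the ON bands are still there, and trust the single-colony origin. That check would pass a mixture. The fim promoter sits on a DNA segment that inverts spontaneously, so OFF cells appear even when nothing kills ON cells.

Test each flask separately. Amplify across the invertible segment, digest with your enzyme that cuts it off-center, and run cut and uncut products next to those from the original DNA. Include a control for complete digestion. OFF bands alongside ON bands, with sizes summing to more than the amplicon, indicate both orientations. Confirm surface fimbriae by staining, and combine only flasks uniform enough for your class.

If they fail, start from a freshly typed colony and use the shortest growth that gives enough cells. The pace depends on strain, medium and temperature, so choose the time by typing successive samples. Complete uniformity may be out of reach, in which case a K-12 strain with the promoter locked ON makes a better standard.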